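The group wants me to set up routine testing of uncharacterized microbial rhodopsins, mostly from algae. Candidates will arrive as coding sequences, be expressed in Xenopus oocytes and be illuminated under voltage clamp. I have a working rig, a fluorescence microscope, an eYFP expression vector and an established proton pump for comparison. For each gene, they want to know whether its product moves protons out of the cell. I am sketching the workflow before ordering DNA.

The usual route is to fuse eYFP straight onto the C terminus, look for fluorescence and count flat traces as negatives. Its flaw is that the fusion itself can suppress a real pump. Neither visible surface expression nor a smaller tag rules that out, while bare protein may be delivered too poorly to register.

My rule will be that no candidate is rejected without trying both an untagged form and a form with a leader and a trafficking signal ahead of the tag.

The untagged form keeps its native C terminus. For the other, I will order DNA encoding, from the N terminus, rat gastric H+/K+-ATPase β-subunit residues 1–105, Coccomyxa rhodopsin residues 1–10, the candidate stripped of any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal.

Because expression varies among batches, these will always share oocyte preparations with the direct fusion and established pump. The standard conditions will be about 30 ng of cRNA, two to three days at 16°C with 1 µM all-trans-retinal, and illumination at voltages spanning −120 to +30 mV.

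I will attribute failure to the tag when deleting it is enough for recovery, and provisionally to delivery when the leader boosts surface signal and current together. Silent direct fusions get logged as undetermined. Candidates silent in every form move to an independent assay, untagged. Any growth or complementation work will also use untagged protein unless the fusion has proven activity.

Responders must keep their current with N-methyl-D-glucamine in place of sodium and aspartate in place of chloride. I expect outward current throughout roughly pH 5.6–8.8, falling as the bath acidifies or voltage drops. Reversal suggests a channel and means checking the clone at the conserved helix III arginine.

Many direct fusions work, and those can stay as they are. The redesign has been worked out for essentially a single rhodopsin, so my matched recordings must show whether it helps ours.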